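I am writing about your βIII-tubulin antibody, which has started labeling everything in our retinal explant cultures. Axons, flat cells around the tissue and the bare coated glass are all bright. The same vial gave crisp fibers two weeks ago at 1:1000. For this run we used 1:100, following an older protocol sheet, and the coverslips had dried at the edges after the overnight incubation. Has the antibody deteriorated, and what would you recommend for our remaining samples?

Your antibody is very probably fine. Bright bare glass points to nonspecific binding from the tenfold higher concentration, made worse by drying. For your remaining samples, we recommend the following:

1. Block for an hour in 5% normal serum from the secondary's host species, with 0.1% Triton X-100.
2. Return to 1:1000 overnight at 4°C, fully covered in a sealed, humid chamber.
3. Wash three times for ten minutes after each antibody.

Try one coverslip first, alongside one without primary. If that control is bright, check the secondary and blocking. If only the stained coverslip has high background, try 1:2000, and send us the lot number and images if it persists.

Overnight washing in PBS with 0.1% Tween 20 may rescue the centers of the affected coverslips, but exclude them from intensity or area comparisons.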